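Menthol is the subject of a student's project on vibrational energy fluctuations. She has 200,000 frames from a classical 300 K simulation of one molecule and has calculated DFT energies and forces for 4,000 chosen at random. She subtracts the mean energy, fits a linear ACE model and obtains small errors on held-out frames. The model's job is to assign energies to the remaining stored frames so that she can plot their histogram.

Question 1. When can subtracting the mean damage a potential of this kind?

Answer. Trouble can arise when the model leaves its training distribution, as in driven torsions or long bond stretches. Centering makes free atoms as stable as the molecule, and an unsampled barrier may become an energy drop. For such uses, one fixes the one-body terms to isolated-atom energies.

Question 2. Does her task expose the model to that risk?

Answer. It does not. Her training frames were drawn at random from the very collection she will evaluate, and the model generates no new geometries. She is interpolating, so held-out error measures the performance she needs.

Question 3. How should she finish the work?

Answer. She should keep the centered fit, choose its regularization by ordinary validation, and confirm that the test error is small compared with the histogram's width. She can then predict the remaining frames, add the mean back if she wants total energies, and draw the plot. Refitting with atomic references is unnecessary.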